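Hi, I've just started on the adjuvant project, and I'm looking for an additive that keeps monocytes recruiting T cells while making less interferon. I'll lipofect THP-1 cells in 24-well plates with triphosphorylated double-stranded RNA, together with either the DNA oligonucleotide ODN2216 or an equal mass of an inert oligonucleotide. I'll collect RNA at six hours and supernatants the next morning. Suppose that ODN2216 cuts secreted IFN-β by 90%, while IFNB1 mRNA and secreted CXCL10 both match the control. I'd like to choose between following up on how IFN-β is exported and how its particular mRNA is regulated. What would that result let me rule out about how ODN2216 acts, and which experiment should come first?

The RNA first has to enter cells and activate RIG-I. ODN2216 could compete for the lipid, but matching IFNB1 mRNA at six hours argues against a large defect in delivery, sensing or early transcription. That is only a snapshot, though, and the supernatant accumulates overnight, so later transcript loss or cell death would go uncounted.

Next the message must be translated. I'm tempted to treat normal CXCL10 as proof that protein synthesis is healthy, leaving something specific to IFN-β. But CXCL10 is another overnight total, with its own kinetics, and I haven't measured its mRNA. More transcript could offset less translation, or its message could escape a broad shutdown. It can also be induced directly through IRF3 or by a little residual interferon, so it needn't track IFN-β output.

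Is a broad shutdown plausible here? ODN2216 has G-rich tails that assemble into higher-order structures, and I'm putting it into the cytosol alongside double-stranded RNA. Stress or early apoptosis could suppress translation while leaving IFNB1 mRNA intact. An inert oligonucleotide matches the mass but wouldn't reproduce that effect. Both proposed follow-ups would then be chasing a specificity that I had never established.

Whatever IFN-β gets made must then leave the cell. It shares the conventional secretory route with CXCL10, making wholesale export failure unlikely. Selective retention remains possible, but the cells that would reveal it are discarded. Loss or assay masking in the medium is also possible, though I have no particular reason to favour either. Synthesis is the earliest unmeasured step, and it determines how I would interpret the later ones.

I would rule out only a major block in early IFNB1 induction, with reasonable confidence. General translational shutdown remains a real, unproven risk despite normal CXCL10. Before pursuing export or transcript-specific regulation, I would measure overall protein synthesis by puromycin pulse labelling at about three, six and twelve hours in both conditions. I would use flow cytometry with a viability stain and include a cycloheximide control.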